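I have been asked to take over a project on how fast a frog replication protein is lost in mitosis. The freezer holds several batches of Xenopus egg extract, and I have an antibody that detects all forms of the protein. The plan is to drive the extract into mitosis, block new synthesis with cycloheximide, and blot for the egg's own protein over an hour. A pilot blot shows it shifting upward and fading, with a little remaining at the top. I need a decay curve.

The obvious move is to total the bands at each time and normalize to time zero. Is there any reason not to? With a reticulocyte-translated substrate, I would worry that lysate kinases had given it a head start toward a protected, hyperphosphorylated form, and I would compare a portion treated with phosphatase beads. But I am following the egg's own protein. No translation lysate is involved, and whatever phosphates it carries belong to the system I am measuring. I will run the time course as planned, keep the blots in their linear range, and repeat across batches.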